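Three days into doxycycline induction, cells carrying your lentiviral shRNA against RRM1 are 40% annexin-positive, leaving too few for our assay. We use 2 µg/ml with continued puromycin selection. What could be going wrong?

Most likely the knockdown itself is killing them. RRM1 is essential for dNTP synthesis, so sustained depletion causes replication stress and apoptosis.

Harvest earlier, checking RRM1 protein and annexin at 24, 36 and 48 hours. Also titrate doxycycline from about 10 to 500 ng/ml for partial depletion, and seed extra plates. Drop puromycin during induction, since established lines manage a few days without it.

Run uninduced cells and a non-targeting shRNA line with 2 µg/ml doxycycline alongside. Death in the non-targeting line suggests drug toxicity, while death without induction suggests selection stress or leaky expression, for which tetracycline-free serum helps.

If both controls are healthy, confirm with a second RRM1 hairpin. Should no window work, a few hours of hydroxyurea inhibits the same enzyme before much death occurs.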